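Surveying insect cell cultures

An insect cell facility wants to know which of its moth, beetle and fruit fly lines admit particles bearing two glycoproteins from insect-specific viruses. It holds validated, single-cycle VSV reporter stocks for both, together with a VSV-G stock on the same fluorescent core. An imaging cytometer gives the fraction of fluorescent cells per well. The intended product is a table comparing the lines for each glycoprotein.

Put every envelope on every line, even where VSV-G has given nothing. Fluorescence requires both entry and expression from the core, so a dark VSV-G well cannot tell you which failed. A line may lack only what VSV-G needs to get in. If either insect glycoprotein produces signal there, the shared core evidently works, and discarding the line would lose a true positive.

With only two test envelopes, include another broadly active control that uses a different receptor. Seed equal cell numbers, and establish a threshold for each line from replicate wells given a matched dose of envelope-free particles. Examine negatives again at about 72 hours. Repeat saturated wells at one tenth of the dose, diluting further if necessary.

Retain a line whenever any envelope reproducibly clears its threshold. Its negatives, VSV-G included, then point to blocked entry. If just one envelope succeeds, check specificity with a blocking antibody or receptor knockdown. If none succeeds, list the line as unresolved. Each unrelated envelope that fails makes a later block more plausible, but only an independent entry assay can locate it.

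Next, convert each positive fraction p to m = −ln(1 − p) and calculate T = (m − m_background)/v, where v is stock volume. Tabulate log10(T_line/T_reference), measuring that same stock on one fixed susceptible line. Give upper bounds for undetected entry. VSV-G gets its own column and never serves as the denominator, since a tenfold weakness in its entry would exaggerate the other scores tenfold.

The formula is a proposed convention. The reasoning rests on inferred blocks in a few lines exposed to replicating VSV with rhabdovirus glycoproteins, although it should carry over to single-cycle particles. It cannot predict which envelope will work, and entry does not establish that the parent insect virus can replicate.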